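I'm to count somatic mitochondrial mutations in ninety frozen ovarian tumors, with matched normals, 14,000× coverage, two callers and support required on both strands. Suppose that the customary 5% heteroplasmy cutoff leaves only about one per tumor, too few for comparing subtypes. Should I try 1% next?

That would mean scoring faint differences as events over a huge number of unchanged sites. Occasional errors, given that many opportunities, can outnumber real changes. Daily imaging of young mouse cortex has this trouble: a synaptic spot that merely moves is scored as one lost and another born.

My equivalent is a normal base that is consistently misread. I would gain counts and mistake them for statistical power.

None of my filters, nor the depth, guarantees clean calls at 1–5%, where artifacts show up as surplus T>G. So I'll first plot spectra for 1–2%, 2–3% and 3–5% beside the calls above 5%. I'll lower the cutoff only if each added bin matches. Otherwise I'll stay at 5%, sparse as that is, and list the others as unresolved.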